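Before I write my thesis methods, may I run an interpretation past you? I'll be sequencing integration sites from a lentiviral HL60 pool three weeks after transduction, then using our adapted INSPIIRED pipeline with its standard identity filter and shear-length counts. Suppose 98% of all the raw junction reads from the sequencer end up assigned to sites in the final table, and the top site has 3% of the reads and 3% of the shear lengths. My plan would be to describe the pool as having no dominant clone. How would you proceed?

These tables are made by shearing DNA, amplifying vector–genome junctions, aligning the reads and counting the distinct fragment lengths at each site that passes the filters. In HL60, that process can conceal dominance in two ways. A real site's reads can fall below the 95% BLAT identity cutoff, or be largely missed by the pipeline at any setting. A clone at 50–75% can also be substantially undercounted by shear lengths.

Your read accounting would settle the first point. With 98% of raw junction reads in the table, only 2% are left over. Even if they all came from one lost site, and whatever the reason for losing them, that site would be small. The second problem concerns large clones, and your largest is at 3% by both measures, within the range where shear lengths work well.

Keep the standard filter and the shear-length estimates. Give the fraction of reads assigned and the top site's share in your thesis, and report that no clone dominates.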